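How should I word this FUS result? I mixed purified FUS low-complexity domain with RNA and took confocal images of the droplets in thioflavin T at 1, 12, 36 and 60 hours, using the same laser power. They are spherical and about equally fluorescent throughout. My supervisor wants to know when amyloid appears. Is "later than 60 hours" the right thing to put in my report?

Your images cannot support that, because droplets can stay round and look equally bright while the sample forms amyloid. Repeat the experiment in a sealed plate, reading whole-well thioflavin T fluorescence every 15 minutes from mixing, and subtract a dye-plus-RNA blank. If the signal clearly rises and levels off, report when it passes halfway between the fresh-droplet value and the plateau. Confirm new, unbranched fibrils by electron microscopy of fresh and aged samples, without requiring droplet brightening. How often images miss conversion is unknown, so compare yours against the curve.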